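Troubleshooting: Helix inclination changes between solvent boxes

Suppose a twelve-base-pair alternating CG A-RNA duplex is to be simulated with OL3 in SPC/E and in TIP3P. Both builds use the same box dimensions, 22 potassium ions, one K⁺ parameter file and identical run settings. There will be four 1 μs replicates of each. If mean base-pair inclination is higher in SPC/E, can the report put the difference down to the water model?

Yes, provided the difference exceeds the replicate spread.

This kind of attribution goes wrong when each water model is loaded with its own matched ions. Two things then change at once, and in this duplex much of the extra inclination in the SPC/E setup comes from the ion parameters. Explaining such a gap takes all four pairings of water and ion set.

Here, both builds read one K⁺ parameter file, with equal ion numbers and box dimensions. The water model is the only thing that changes, so the direct comparison answers the question and no crossed runs are needed.

1. Discard the equilibration period from every trajectory, using the same rule for both waters.
2. Calculate base-pair inclination for each remaining frame, using the same program and helical definitions throughout.
3. Leave out the two terminal base pairs at each end, since ends tend to fray. Average over the central eight pairs and over time to get one value per replicate.
4. Calculate the mean and spread of the four replicate values for each water. Use replicates for this, because neighboring frames are correlated and would make the uncertainty look too small.
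5. Subtract the TIP3P mean from the SPC/E mean. Do not expect the full 1–2° typical of setups with separately matched ions, since that figure includes an ion contribution. Water does have an effect of its own, with TIP3P giving lower inclination even when no ions are present.
6. Name the shared potassium parameters in the methods, so that readers can see what was held fixed.
7. Compare the difference with the replicate spread. If it falls within the spread, report that no difference was resolved. If it is clearly larger, report it as the effect of the water model.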